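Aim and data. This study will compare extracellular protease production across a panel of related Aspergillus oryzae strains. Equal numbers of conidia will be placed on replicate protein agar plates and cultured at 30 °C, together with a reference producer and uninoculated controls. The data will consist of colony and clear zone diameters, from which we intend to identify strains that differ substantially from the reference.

The primary reading will follow 3 days at 30 °C and a further 7 days at 4 °C, identically for all strains. Colonies of this species extend over their halos during warm incubation, so scoring at that stage can understate production or conceal it altogether. Nitrate-free skim milk will be the primary medium, as weak producers can fail to clear casein or milk containing nitrate. Both diameters will be reported, and only large differences will be interpreted, qualitatively.

The favoured explanation for the hold is that chilling arrests the colony while existing enzyme continues to spread and digest. This remains a hypothesis, and late release from ageing mycelium could contribute. The schedule does not depend on which is correct, but final halos will not be attributed solely to the first three days.

The hold has not been shown to outperform earlier scoring or other durations. Secondary readings on days 2 and 3 will indicate whether it helps this panel, without identifying the cause. Any negative or difference on which a conclusion rests will be confirmed by supernatant assay.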